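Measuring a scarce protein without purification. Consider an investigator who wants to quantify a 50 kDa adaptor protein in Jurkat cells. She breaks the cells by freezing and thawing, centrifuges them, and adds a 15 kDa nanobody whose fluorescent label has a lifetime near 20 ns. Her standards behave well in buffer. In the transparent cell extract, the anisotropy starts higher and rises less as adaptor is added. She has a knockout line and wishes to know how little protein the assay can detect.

Anisotropy arises because molecules excited by polarized light rotate only partway before they emit. The Perrin equation, r = r0/(1 + τ/θ), relates it to the lifetime τ and rotational correlation time θ, with r0 near 0.4. At roughly 0.6 ns per kDa, this probe should give 0.12 alone and 0.26 with adaptor.

Anything else that slows rotation also raises the reading. Broken cells release DNA and RNA, much of which remains in solution after centrifugation. These polymers increase viscosity and may bind positively charged dyes. A 50% increase in the free probe's θ takes up about a quarter of the assay window. Transparency is therefore no reassurance, and nucleic acids should be removed before scatter or autofluorescence is blamed.

1. Suspend 50 million cells per mL in PBS supplemented with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. Omit EDTA, which sequesters the nuclease's magnesium. Freeze and thaw three times.
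2. Digest both DNA and RNA with a Benzonase-type nuclease, initially for 90 minutes at 37 °C. Fragile targets may need a lower temperature.
3. Clarify at 20,000 × g for 20 minutes at 4 °C, mix with probe, and measure after 10 minutes.
4. Measure an irrelevant nanobody carrying the same dye in buffer, digested extract and an enzyme-free incubation. Raise the dose or time until background reaches a plateau. Verify by immunoblot that the adaptor remains whole and soluble.
5. If an offset persists, examine extract without probe for optical background, and then look for nonspecific binding.
6. Subtract the irrelevant probe's reading from each parallel sample. This corrects the remaining offset, but only digestion can reopen the window.
7. Add recombinant adaptor, below saturation, to identically digested knockout extract, keeping total extract equal in every well.
8. Calculate the detection limit as 3.3σ/slope, where σ is the standard deviation of digested, adaptor-free blanks.

The role of viscosity is suspected rather than established, so report the improvement measured in step 4 as nuclease-sensitive background. Extracts already poor in nucleic acids will gain little.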